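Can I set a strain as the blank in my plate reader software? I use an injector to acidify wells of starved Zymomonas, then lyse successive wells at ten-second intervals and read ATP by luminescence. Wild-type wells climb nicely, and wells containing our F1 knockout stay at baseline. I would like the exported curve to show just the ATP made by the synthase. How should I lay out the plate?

Leave the strain blank switched off for now. A starved F1 knockout may be unable to make much ATP even by glycolysis, so its wells could stay dark whatever causes the wild-type signal. An FO knockout with healthy metabolism can still gain ATP on acidification, and your proposed blank would hide that component.

Lay out wild type, the F1 knockout and an FO knockout. From each starved suspension, fill three sets of wells to receive acid, mock solution or glucose to 5 mM. Convert light to ATP per biomass, using standards in the matching final mixture. At each time, take the change from time zero and subtract the corresponding mock change.

Let the glucose wells choose your blank. Any knockout responding far more weakly than wild type is unusable, however tidy its acid curve looks. If one responds normally, subtract its corrected acid curve from wild type for a provisional synthase-dependent curve, and show its own rise as unexplained. If both fail, export the curves without assigning a share. Which strain passes may vary with starvation conditions, so keep glucose on every plate.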